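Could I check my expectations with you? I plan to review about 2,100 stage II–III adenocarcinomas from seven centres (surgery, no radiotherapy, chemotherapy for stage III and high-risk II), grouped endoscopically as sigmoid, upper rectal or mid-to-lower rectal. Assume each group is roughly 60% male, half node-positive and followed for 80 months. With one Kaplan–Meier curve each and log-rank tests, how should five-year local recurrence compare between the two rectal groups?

Anatomy should drive most of this. An upper rectal tumour lies around or above the peritoneal reflection, where the surgeon can usually get a generous margin, much as in the sigmoid. Lower down, the mesorectum tapers inside a narrow pelvis, so the circumferential margin is more often involved. Low tumours can also drain to lateral pelvic nodes that standard mesorectal excision leaves behind. Radiotherapy would normally reduce that extra risk, but your patients have none, and chemotherapy won't fully make up for it.

Could pooling stages II and III into one curve create a gap by itself? That would need one location to hold substantially more advanced cancers. But node positivity is what separates stage III from stage II, and each group is half node-positive, so the stage mix is the same. Some differences in T4 or N2 disease could remain, though they would have to be large to mimic or erase the anatomical effect. Sex and follow-up also match, and 80 months covers most local recurrences.

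As rough estimates, I'd put five-year local recurrence at 3–6% for upper rectal tumours, close to the sigmoid figure, and 8–14% for mid-to-lower ones, depending on surgical quality. With several hundred patients per group, that gives enough events to separate the curves.

So expect clearly more local recurrence in the mid-to-lower rectal group, roughly two to three times the upper rectal rate, and very probably a significant log-rank test.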